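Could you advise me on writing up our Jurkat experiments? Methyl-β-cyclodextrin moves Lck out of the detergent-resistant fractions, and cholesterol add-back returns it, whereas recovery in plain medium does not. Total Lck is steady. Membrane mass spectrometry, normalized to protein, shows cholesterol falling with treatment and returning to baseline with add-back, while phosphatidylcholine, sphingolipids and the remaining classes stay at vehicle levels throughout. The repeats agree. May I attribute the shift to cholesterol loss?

Yes, that reading is supported. A rescue can mislead when cyclodextrin has also stripped other lipids, because added cholesterol may compensate for them. Your measurements show that those lipids stayed put and that add-back did not overshoot.

Go ahead and plot buoyant Lck divided by total gradient Lck beside the lipid amounts for each condition. Report cholesterol loss as a supported cause of the shift. Selectivity varies among laboratories, so check it again if you change cell line or dose, but the present data justify your wording.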